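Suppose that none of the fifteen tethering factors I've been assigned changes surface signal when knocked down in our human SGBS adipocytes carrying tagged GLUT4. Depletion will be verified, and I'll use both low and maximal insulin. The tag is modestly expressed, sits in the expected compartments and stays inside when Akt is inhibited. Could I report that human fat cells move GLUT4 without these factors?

That claim would jump from an introduced marker to the cell's own protein, across a type of perturbation where I have no evidence that they agree. Likeness in appearance and drug response needn't extend to every dependency. If my tag doesn't report dependence on these factors, I would announce a peculiarity of human cells that really belongs to my assay.

In mouse 3T3-L1 adipocytes, a reporter can be normal in level, location and inhibitor sensitivity while missing much of what knockdowns do to endogenous GLUT4. With the cause unknown, I can only suspect the same here. Still, all I could report is that the tag didn't respond.

I would repeat the negatives in unmodified SGBS adipocytes. LM052 is the better surface antibody to try in human cells, once I've confirmed that GLUT4 knockdown lowers its signal. I would also compare about ten established regulators across both lines, at similar depletion, measuring transferrin receptor as an independent endogenous cargo. Matching responses for both cargoes would support the reporter. A match for the receptor alone would mean basing my report on the unmodified cells.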